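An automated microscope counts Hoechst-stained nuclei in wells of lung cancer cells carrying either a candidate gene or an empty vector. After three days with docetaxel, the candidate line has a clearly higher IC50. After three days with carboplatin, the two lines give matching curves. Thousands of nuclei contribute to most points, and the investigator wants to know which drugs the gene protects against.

Start with what the microscope counts. At a given dose and time,

N = S + D,

where S represents lasting survivors and D represents doomed cells whose nuclei remain countable. Express each relative to that line's untreated count. The difference between lines is then

ΔN = ΔS + ΔD.

If the gene allows arrested cells to recover eventually, it moves cells from D into S. Before they resume division, ΔD ≈ −ΔS, so ΔN ≈ 0 despite real protection. Counting more nuclei only measures that zero more precisely. As doomed cells disappear, ΔN approaches ΔS. How soon this happens depends on the drug, so docetaxel cannot validate the schedule for carboplatin, which damages DNA slowly.

It follows that you should image parallel plates after 72 and 120 hours of exposure. Include lower doses, keep untreated wells growing, and perform at least three independent experiments. At each duration, calculate IC50(candidate)/IC50(vector).

This model is plausible but untested, and five days may not suit every line. If a gap emerges, check for unequal growth and confirm survival by colony formation after washout.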